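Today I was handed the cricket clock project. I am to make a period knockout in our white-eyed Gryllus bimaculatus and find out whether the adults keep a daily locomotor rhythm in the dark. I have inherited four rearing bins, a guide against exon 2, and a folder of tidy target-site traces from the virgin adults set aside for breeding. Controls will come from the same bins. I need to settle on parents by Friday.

These traces only prove that each cricket has at least one exon 2. This strain can carry a large period deletion that removes it and, when homozygous, mimics my knockout. That is known from just one colony, so I must check ours.

I will amplify exons 1, 2 and 3 plus an unlinked control. Repeated loss of only 2 and 3 means a suspected homozygote. Then I will measure exon 2 against a single-copy autosomal reference by digital PCR in both sexes, expecting about 1 for two copies and 0.5 for one. Nobody gets paired until cleared.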